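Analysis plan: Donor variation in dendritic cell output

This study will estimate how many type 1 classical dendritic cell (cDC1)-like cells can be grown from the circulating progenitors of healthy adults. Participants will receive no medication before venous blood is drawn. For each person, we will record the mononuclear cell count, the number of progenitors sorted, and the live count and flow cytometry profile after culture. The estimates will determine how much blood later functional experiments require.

Rationale. Low output could reflect unsuitable culture conditions and be mistaken for a donor trait. Non-mobilized blood provides only about 15,000 progenitors per 100 million mononuclear cells, and the cord blood sequence of cytokine expansion followed by OP9/OP9-hDLL1 can fail with them at both stages. We will therefore omit pre-expansion and use human bone marrow mesenchymal stromal cells (MSCs) in place of parental OP9. MSCs presumably sustain growth, while OP9-hDLL1 provides Notch signaling.

Culture. Feeders will be detached with 0.05% trypsin and irradiated, MSCs at 16 Gy and OP9-hDLL1 at 30 Gy. Round-bottom 96-well plates will receive 2,250 and 750 cells per well, respectively, in IMDM supplemented with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol. Following 24 hours of attachment and a gentle wash, each well will receive 1,000 CD3−CD19−CD34+c-KIT+ cells. Cytokines will be FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Half of this complete medium will be replaced at intervals of six to seven days.

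Verification. The conditions derive from a single laboratory, are not proven optima, and may not transfer, since experience elsewhere is mixed. A pilot will split each donor's progenitors between MSC-containing and OP9-only stroma and fix one harvest day between 14 and 21. Our planning assumption is approximately 100-fold expansion with MSCs, an order of magnitude above the alternative, and a higher cDC1-like frequency.

Outcomes. The primary outcome will be live XCR1+CLEC9A+ cells per input progenitor, summarized by donor. The broader CLEC9A+IRF8+SIRPα− count will be reported separately because it overstates that supply. CD141 will not define cDC1s, as CD14+ cells share it, and cDC2-like cells will be gated out.

Sample requirements. Progenitors required will equal target cells ÷ (gated yield per progenitor × sorting recovery). Larger preparations will use additional wells at unchanged density.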